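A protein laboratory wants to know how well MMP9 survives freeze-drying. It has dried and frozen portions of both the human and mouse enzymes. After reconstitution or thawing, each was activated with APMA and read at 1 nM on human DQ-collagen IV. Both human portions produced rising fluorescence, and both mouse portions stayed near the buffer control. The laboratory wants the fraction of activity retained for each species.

A quenched substrate brightens only as fast as the particular enzyme cleaves that particular substrate. Early in the reaction, the slope is therefore S = B + kfE, where B is the blank slope, E is enzyme concentration, f is the active fraction, and k describes the pairing under fixed conditions.

Rearranging gives (S − B) / E = kf. Dividing the dried portion's value by the frozen portion's cancels k and yields retained activity, provided k is measurably above zero.

That condition holds for human MMP9 on human collagen IV. Mouse MMP9 at 1 nM reportedly gives no detectable cleavage, so S approximates B whatever f may be. Intact and ruined mouse enzyme then look identical.

It follows that the comparison needs a substrate both species digest. Use 25 µg/ml DQ-gelatin for 30 minutes, starting at 0.25 nM human or 1 nM mouse enzyme. Verify by dilution that S − B is proportional to E, and then take the ratios.

Support for the collagen difference is sparse. Confirm it by showing that the frozen mouse portion digests gelatin.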